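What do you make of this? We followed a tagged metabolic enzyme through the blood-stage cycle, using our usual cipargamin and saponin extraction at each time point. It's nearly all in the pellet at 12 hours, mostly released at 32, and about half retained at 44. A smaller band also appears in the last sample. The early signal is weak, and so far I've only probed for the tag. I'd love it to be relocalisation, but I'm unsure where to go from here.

I'd suspect stage-dependent extraction before relocalisation. Cipargamin makes the parasite membrane sensitive to saponin through sodium influx, which works in trophozoites at about 30 to 34 hours. Your 12-hour rings probably never opened, since their host cells are still low in sodium, and more drug may not help. At 44 hours newly formed merozoites may resist extraction, so an always-cytosolic enzyme could give your pattern.

Reprobe your blots for aldolase first. If it follows the tag, you're measuring permeabilisation. If aldolase is released while your enzyme stays, check the dose before trusting the retention, since a cytosolic protein can partly remain at 100 nM yet leave at 1 µM.

Then repeat with tightly synchronised parasites in normal-sodium medium, using a saponin lot checked for drug-dependent aldolase release. At each stage, compare two hours of DMSO, 100 nM or 1 µM cipargamin followed by saponin, and a 1% Triton control. Load equal cell equivalents of total, supernatant and pellet, and add an organelle marker. Harvest three to five times more rings, since a weak released band is easily lost in haemoglobin.

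The smaller band could be processing, but schizonts are rich in proteases, so degradation during extraction comes first. Compare your extract with parasites isolated quickly in cold protease inhibitors and boiled immediately in SDS buffer, alongside an untagged control. A tag-specific band that persists favours processing in the cell. Quantify it separately.

For an independent test, which you'll need for the rings, do immunofluorescence on unextracted cells at all three times. A shift from punctate to diffuse and back, supported by freeze-thaw fractionation without the drug, would make a good case for relocalisation.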